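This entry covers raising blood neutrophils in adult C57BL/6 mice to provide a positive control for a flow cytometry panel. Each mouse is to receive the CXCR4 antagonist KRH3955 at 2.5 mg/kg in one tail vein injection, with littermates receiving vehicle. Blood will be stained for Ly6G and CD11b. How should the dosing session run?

A hasty review would wrongly flag this protocol as lethal. Rapid deaths follow simultaneous AMD3100 and CXCL1, though not in every lab, so pairing a CXCR4 blocker with a CXCR2 agonist calls for a small, closely watched pilot of staggered doses. Here there is only one drug.

1. Take baseline blood, so each mouse has its own reference.
2. Prepare KRH3955 alone, since it mobilizes neutrophils without CXCL1.
3. With no second agent to time, inject 2.5 mg/kg intravenously once, then monitor and sample as usual.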